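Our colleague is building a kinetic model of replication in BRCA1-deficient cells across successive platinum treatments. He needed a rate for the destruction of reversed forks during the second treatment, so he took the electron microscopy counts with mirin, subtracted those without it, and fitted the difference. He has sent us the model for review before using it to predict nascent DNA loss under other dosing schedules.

Refit the model using DNA fiber shortening to constrain degradation, and mirin-free reversal counts from identically treated BRCA1-proficient cells to inform formation. Those cells preserve their reversed forks, although they adapt more weakly to earlier doses. The subtraction assumes that mirin only prevents destruction. However, it also lowers detectable gaps behind forks and may convert repriming into reversal, so the fitted loss could represent structures that otherwise never existed. Intact tracts alongside reduced reversal in protected cells would call for a lower formation rate. Until then, label the difference only as mirin-sensitive.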